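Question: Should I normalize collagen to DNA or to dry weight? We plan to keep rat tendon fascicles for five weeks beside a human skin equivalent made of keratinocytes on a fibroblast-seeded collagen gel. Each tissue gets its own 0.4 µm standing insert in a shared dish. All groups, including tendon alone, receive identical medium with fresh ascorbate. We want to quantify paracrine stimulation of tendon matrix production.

Best answer: Many people would query ascorbate first, but yours is matched across groups, so it can't by itself explain a difference. Both denominators, though, assume that everything you harvest belongs to the specimen you put in, after weeks of sharing a dish with motile cells. When cells settle on another tissue, bulk assays credit their substance and their products to the host.

In your dish, dermal fibroblasts could contribute collagen, DNA and weight together. Total collagen would be too high, either ratio could shift in either direction, and even a real tendon response might depend on contact.

Separate 0.4 µm inserts don't guarantee separation. Fibroblasts from a collagen skin model can turn up next door by about day 21 and embed the specimens in cells and matrix. Nobody knows the route, the evidence is qualitative, and findings differ between labs, so find out whether it happens in your hands.

Your species difference should make that possible. Inspect the dish floor and insert walls weekly, and photograph the fascicles before lifting them. Stain a piece of each, with its outer layer intact, for a human-specific nuclear antigen, using skin equivalent and unexposed tendon as controls. Spindle shape and collagen I won't distinguish the two populations. Report how many dishes show crossover, and compare results with and without them. For fascicles that test negative, give collagen per dry weight, and list DNA separately.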